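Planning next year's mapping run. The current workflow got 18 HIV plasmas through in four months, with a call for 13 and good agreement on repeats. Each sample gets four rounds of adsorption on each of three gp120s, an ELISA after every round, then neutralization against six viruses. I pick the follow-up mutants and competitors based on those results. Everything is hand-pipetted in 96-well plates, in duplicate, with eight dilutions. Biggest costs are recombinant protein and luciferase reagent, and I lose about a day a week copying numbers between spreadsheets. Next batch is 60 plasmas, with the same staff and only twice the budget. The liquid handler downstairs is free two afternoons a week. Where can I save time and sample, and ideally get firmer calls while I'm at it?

Reverse the order: screen all 60 against a fixed mutant panel, then adsorb only unresolved plasmas. This saves protein and gives comparable calls. It also catches N332 responses that resist gp120 adsorption. Their frequency is uncertain and may vary by cohort, so check your weakly depleted old plasmas against the knockouts too.

- Test N160, single and double N332-site glycan, and CD4 binding site knockouts in two sensitive backbones, requiring threefold drops against same-run wild type. Confirm N332 hits in two more.
- Check your old ELISAs for where depletion plateaus. If two rounds on the best gp120 suffice, use that with one final ELISA.
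- Move neutralization to 384-well plates on the handler, if it's approved for pseudovirus, cutting plasma and luciferase roughly three- to fourfold. Keep duplicates, fill edge wells with medium, and schedule setup and reading 48 hours apart.
- Script the analysis from reader exports and plate maps first, recovering most of that weekly day.

Validate on six previous plasmas, including two unresolved ones, before committing the batch.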